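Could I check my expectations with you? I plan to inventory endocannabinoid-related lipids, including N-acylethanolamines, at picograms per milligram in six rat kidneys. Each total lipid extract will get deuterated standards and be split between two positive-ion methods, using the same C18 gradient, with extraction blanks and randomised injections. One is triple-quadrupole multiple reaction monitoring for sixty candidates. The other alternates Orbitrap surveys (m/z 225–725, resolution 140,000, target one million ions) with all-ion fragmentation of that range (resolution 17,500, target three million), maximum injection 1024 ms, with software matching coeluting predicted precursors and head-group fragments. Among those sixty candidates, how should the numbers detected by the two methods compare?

I picture an N-acylethanolamine leaving the kidney. Its abundance can rise while the tissue waits to be frozen, but solvent extraction stops the enzymes, and it then sits in the vial as a fairly stable amide. A neighbouring 2-acylglycerol may isomerise during that wait, though it keeps its mass. Since the extract is split and the injections randomised, neither history favours one method.

On the C18 column, my molecule spends several minutes separating from the bulk lipids. Most intact phospholipids and triacylglycerols stay behind it, and many also fall above the m/z 725 cutoff. Lysophospholipids may accompany it and compete for charge, but they do so in both sources.

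My real concern comes next. In the triple quadrupole it is selected by mass, whereas in the Orbitrap method it shares a limited ion budget with everything eluting alongside it. Could it be crowded out? If a peak needs roughly ten to a few tens of charges, it must fall below about one part in 30,000 to 100,000 of the survey population to vanish. A picogram is roughly two billion molecules, so even one in ten thousand arriving gives some 200,000 ions across the peak. In quiet stretches, the long fill collects a useful share. Crowding would take roughly tens of nanograms of coeluting, similarly responsive material per picogram, which is plausible under a major lipid peak but unlikely throughout the gradient.

When my molecule breaks, its m/z 62 head group lands in a sparse region where the resolution is ample, provided the fragment scan extends that low. Relatives yield the same fragment, but accurate precursor mass and matching elution profiles distinguish most of them.

I therefore expect similar numbers from the two methods, with largely overlapping lists among the sixty. The triple quadrupole may add a few of the faintest or worst-placed species, but I would not expect a large shortfall from all-ion fragmentation.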